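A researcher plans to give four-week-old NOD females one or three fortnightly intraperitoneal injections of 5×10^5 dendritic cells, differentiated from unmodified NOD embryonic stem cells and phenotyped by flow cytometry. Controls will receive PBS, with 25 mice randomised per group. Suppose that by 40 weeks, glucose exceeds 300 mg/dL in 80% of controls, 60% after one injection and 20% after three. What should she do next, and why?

Let's turn the percentages into mice: 20 of 25 controls become diabetic, against 15 after one injection and 5 after three. The three-dose effect is large and convincing, while the single-dose difference could easily be chance. Control incidence is as expected for NOD females, and follow-up to 40 weeks argues against a brief delay.

Dendritic cell transfer was largely worked out with marrow or lymphoid cells, where we can assume no pluripotent cells remain. Here we cannot quite assume that, so could leftover stem cells be doing the protecting? After directed differentiation and a satisfactory flow profile, they should be a small minority. At an illustrative 1%, we would inject 5,000 alongside 495,000 differentiated cells, and they would need extraordinary potency or substantial growth to dominate. Growth in these matched hosts would tend to show itself as teratomas. That merits a pluripotency stain and necropsy, but it is an unlikely explanation for the protection.

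A PBS comparison also relies on the recipient being fairly indifferent to whatever accompanies the cells. Young NOD mice are readily protected by immune stimulation, and if the cells are grown in bovine serum they can present its proteins and divert the response. That could contribute appreciably, so it matters for how the cells work, although it would not undo the finding that the preparation prevents disease.

We would take the three-dose regimen forward as protective and ask next whether it induces tolerance to islets. She should repeat it with purified cells, including a serum-free preparation and a similarly cultured non-dendritic cell control, then examine insulitis, regulatory T cells and responses to islet versus unrelated antigens. Co-transferring T cells from protected mice with diabetogenic cells into NOD-scid recipients would test for active regulation. Treating older, prediabetic mice would then show whether the benefit extends beyond early prevention.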